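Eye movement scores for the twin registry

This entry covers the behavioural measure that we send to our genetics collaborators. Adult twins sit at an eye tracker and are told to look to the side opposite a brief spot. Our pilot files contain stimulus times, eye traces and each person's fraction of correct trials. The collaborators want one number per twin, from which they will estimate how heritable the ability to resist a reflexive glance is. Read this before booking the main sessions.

Send recovery time, defined below. The fraction correct combines capture by the spot, rule lapses and response timing, so its heritability could simply reflect an inherited tendency to wait.

1. **Let the go signal come first.** Remove the fixation point after about 1,000 ms, show the 100 ms cue a random 0–350 ms later, and require movement within 450 ms of fixation offset. Permit movement before the cue. This matters most, because no analysis can recover moments that were never sampled.
2. **Pilot the timing.** Processing time is saccade onset minus cue onset. Cover 0–300 ms, especially 70–170 ms, because capture under urgency peaks around 100 ms. Relaxed zero-gap sessions are a poor guide, as their reflex-like errors often fall at 160–250 ms.
3. **Book several thousand trials per twin after practice levels off.** Narrow bins need many observations.
4. **Retain early guesses.** They establish the chance baseline.
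5. **Score the first saccade.** It is correct within 45° of the goal and wrong within 45° of the cue. List other directions separately so that poor aim stays distinct.
6. **Build individual curves.** Pool gaps and plot correct / (correct + wrong) against processing time in sliding 20–40 ms bins. Fit the maximum of a sigmoid descending from 0.5 and an ascending sigmoid, since one sigmoid cannot dip and recover.
7. **Separate three quantities.** Recovery time is the upward crossing of 75%. Capture is the average of max(0, 0.5 − accuracy) over a fixed early interval. Lapse rate is one minus plateau accuracy. Locate each group's plateau separately, lengthening the deadline if needed, or slow recovery will be counted as lapsing.
8. **Validate before exporting.** Laboratories report mixed results, so verify a chance-level start and a well-populated dip in our participants. Bootstrap trials for intervals, check consistency across people, and vary the angular cutoff. Where fast trials are scarce, export only the plateau estimate, labelled as such.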